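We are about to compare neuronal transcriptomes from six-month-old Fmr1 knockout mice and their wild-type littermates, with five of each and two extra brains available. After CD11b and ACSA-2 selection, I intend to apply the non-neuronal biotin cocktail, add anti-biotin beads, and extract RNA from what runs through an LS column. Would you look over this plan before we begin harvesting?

Use the extra brains to check the flow-through's identity before touching your cohort. Assay Cldn5 and Pecam1 for endothelium, Olig2 for oligodendrocytes, and Map2 and Tubb3 for neurons. The cocktail achieves 90% purity or higher in some hands and leaves many of these other cells in others. If carryover differs by genotype, you will get convincing hits unrelated to neuronal regulation.

Pool and divide the pilot suspension, using one brain's worth per tube. Give both tubes 20 µL of anti-biotin beads, and give one 10 µL of CD31 MicroBeads at the same time. Separate after 12 minutes at 2–8°C. Adopt the addition if endothelium is evident without it and Ct(Cldn5) − Ct(Map2) climbs with it. This comparison matters because the benefit is still anecdotal. Should oligodendrocytes linger, try removing them with anti-O4 beads before the cocktail.

Finally, quantify what you recover, as yields span twentyfold or more, starting near 24,000 cells. If samples provide less than about 100 ng of RNA, prepare all ten with the same low-input kit.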